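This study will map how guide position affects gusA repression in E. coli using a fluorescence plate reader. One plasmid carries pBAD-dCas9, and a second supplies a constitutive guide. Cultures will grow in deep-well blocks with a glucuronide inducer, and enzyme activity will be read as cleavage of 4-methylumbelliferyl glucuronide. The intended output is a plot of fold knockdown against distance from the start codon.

The primary analysis will use cultures grown without arabinose. The customary 0.2% lowers GusA independently of any guide, shrinking the range available for comparing positions. That loss occurs in the cells, so changing the detector or matching the control does not remove it. Uninduced pBAD can supply enough dCas9 for knockdown near 100-fold.

That expectation rests on a single-plasmid system, so a pilot will check our two-plasmid design. It will include several early, non-template-strand guides and a no-guide control with and without glucuronide. We will proceed if glucuronide increases control activity roughly 100-fold and good guides return it toward baseline. If every guide performs poorly, arabinose will be increased from very low concentrations, and any concentration that reduces control activity will be excluded.

Equal volumes of cells will be washed, measured for OD600 and permeabilized, because gusA guides also repress the downstream transporter. Activity will be the linear fluorescence slope divided by OD600. For each position, we will plot induced no-guide activity divided by guide activity.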